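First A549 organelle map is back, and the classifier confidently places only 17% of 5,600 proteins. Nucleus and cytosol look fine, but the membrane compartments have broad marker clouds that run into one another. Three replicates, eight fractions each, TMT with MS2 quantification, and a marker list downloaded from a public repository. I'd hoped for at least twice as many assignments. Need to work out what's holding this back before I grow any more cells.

My best bet is ratio compression from MS2 quantification, which flattens the small differences between membrane compartments while sparing the distinctive nuclear and cytosolic profiles. Poor markers and weak fractionation come next, and you can distinguish all three without new cells.

Start by plotting profiles for a few trusted markers per organelle, separately for each replicate.

- If they peak in different fractions but look shallow, suspect compression. Keep spectra with under 20 to 30% isolation interference and average reporter signal-to-noise above 10. If the clouds tighten, rerun leftover peptides by SPS-MS3, or with more offline fractionation and a 0.7 m/z window.
- If trusted markers separate but the downloaded ones scatter, curate the list. Remove multilocalised proteins, aim for at least 20 per class, merge inseparable classes and retune the classifier.
- If replicates look good alone but blur together, sum-normalise each and concatenate them instead of averaging.
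- If organelles share the same profile even in clean spectra, suspect the fractionation. Blot leftover fractions for TOMM20, calnexin, LAMP1 and GM130, since blots are free of compression.

Only overlap on those blots justifies more cells. In that case, pilot gentler homogenisation and more cuts where the membranes co-fractionate, with a density gradient as the fallback. Pelleting can struggle to split ER from peroxisomes or plasma membrane, and lysosomes from mitochondria, yet may separate mitochondria from peroxisomes better than a light iodixanol gradient. This varies between labs, so blot for the pairs you need before switching. Your target of 35 to 40% is realistic, but judge progress by cross-validated marker F1 scores, since loosening the threshold also raises assignments.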